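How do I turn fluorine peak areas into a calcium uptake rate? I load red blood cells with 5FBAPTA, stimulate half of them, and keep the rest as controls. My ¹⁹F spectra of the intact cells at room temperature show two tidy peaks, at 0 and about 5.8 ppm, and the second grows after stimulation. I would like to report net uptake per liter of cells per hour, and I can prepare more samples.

Record washed, lysed cells at 37 °C, and include a third, broad peak near 7.3 ppm in your calcium-bound total. That signal is attributed to the calcium complex bound to protein, probably hemoglobin. Around 20 °C it sinks into the baseline, so even a tidy spectrum can omit about a third of the chelated calcium and understate uptake.

1. Make the hemoglobin diamagnetic with carbon monoxide, working in a fume hood. Load about 4 mmol of chelator ester per liter of cells for 100 minutes at 37 °C.
2. Take a starting sample, then incubate stimulated and control cells at whatever temperature the experiment needs.
3. Remove any gel and wash in calcium-free saline. Otherwise leaked chelator interferes near 5.5 ppm, and outside calcium binds chelator once the cells break.
4. Freeze and thaw to lyse them. This makes the broad peak clearer and can double the signal-to-noise ratio.
5. Acquire fully relaxed spectra at 37 °C. Fit the areas at 0 ppm (F), 5.8 ppm (B) and 7–7.5 ppm (P). Make sure baseline correction does not erase P.
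6. Spike the lysate with a known amount of the chelator's potassium salt to find C, the total chelator per liter of cells.
7. Calculate chelated calcium as C × (B + P)/(F + B + P). Subtract the starting value, divide by the hours of incubation, and compare with controls.

The assignment of P is indirect and its share is uncertain, so measure it in your own samples. Confirm that the three peaks account for the loaded chelator and that admitting calcium with an ionophore enlarges P. Running one lysate at both temperatures will show what you have been missing.

Report your existing bound fractions as probable lower bounds. The new rate is a net value, which excludes any calcium pumped back out.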